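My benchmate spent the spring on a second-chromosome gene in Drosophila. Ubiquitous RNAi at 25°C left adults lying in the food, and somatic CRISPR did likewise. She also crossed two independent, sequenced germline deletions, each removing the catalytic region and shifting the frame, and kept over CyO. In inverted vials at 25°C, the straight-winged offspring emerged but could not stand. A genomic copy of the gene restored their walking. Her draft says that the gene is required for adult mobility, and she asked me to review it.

Her conclusion is sound. Matching RNAi and somatic CRISPR results can mislead when they are the only evidence for a generic defect, since unrelated side effects can each leave flies in the food. Here, flies carrying two independent germline deletions have the same defect at the same temperature, and restoring the gene corrects it. She can proceed with the ordinary analysis and write-up.

First, she should describe both alleles, giving their breakpoints and the coding sequence lost. Using them in trans makes it unlikely that a stray recessive mutation on either chromosome explains the phenotype.

Second, she should tabulate all adults by genotype, including those unable to stand. Because CyO homozygotes die, her cross should give one straight-winged fly for every two curly-winged flies if the mutants develop normally. The expected mutant count is therefore the total divided by three. A binomial test and a comparison with a control cross will show whether there is also a loss before adulthood. Her inverted vials keep immobile adults from vanishing into the food and being mistaken for earlier deaths.

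Third, she should calculate the fraction of adults that can walk for mutants, heterozygous siblings and rescued mutants, all scored at the same age. Each fraction needs a confidence interval, and replicate vials should be shown separately so that readers can see the variation.

Fourth, she should present the deletions and rescue as the main evidence, with the knockdown and somatic editing as supporting observations. The rescue ties the defect to this gene and answers the concern that a deletion disturbed a neighbor.

There is no reason to run the hairpin or guides in the mutant background. That experiment explains why a reagent harms flies when nulls are healthy, and she has no such discrepancy. I would approve the sentence as written: the gene is required for adult mobility at 25°C.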